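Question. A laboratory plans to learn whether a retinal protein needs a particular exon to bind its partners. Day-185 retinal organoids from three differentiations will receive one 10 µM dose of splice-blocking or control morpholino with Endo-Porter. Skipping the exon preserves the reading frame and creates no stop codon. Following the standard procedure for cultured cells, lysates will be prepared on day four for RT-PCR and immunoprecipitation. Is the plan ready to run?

Model answer. Many would fear losing the skipped transcript to nonsense-mediated decay, but this skip introduces no premature stop.

The weakness is a stopping time carried over from another system. When observation ends while a response is still developing, its eventual size is understated. Stimulated horse neutrophils illustrate this: for unknown reasons, the light that reports their oxidative burst peaks much later than is reported for several other mammals, so a borrowed recording window makes them look feeble.

Day four is likely to catch only the foot of the skipping curve. Most of the protein would still contain the exon's segment and bind normally, and the laboratory might decide that the oligo is poor or the exon dispensable.

The plan therefore needs a new calendar. Although the evidence is narrow, skipping in mature retinal organoids tends to increase throughout the first month. Expect around a third of transcripts at four weeks from a single dose, and more than half from weekly doses. Keep 10 µM, repeat it weekly in both arms, follow skipping in sample organoids, and schedule the immunoprecipitation for week four or later. A disappointing early gel should be answered with further weeks and doses, since concentrations of 25 µM and above bring increasing toxicity.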